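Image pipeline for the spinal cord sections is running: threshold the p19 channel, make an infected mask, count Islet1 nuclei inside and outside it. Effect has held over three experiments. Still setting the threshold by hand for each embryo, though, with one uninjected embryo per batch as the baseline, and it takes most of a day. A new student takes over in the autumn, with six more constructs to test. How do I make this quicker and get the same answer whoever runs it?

Replace the hand threshold with a fixed rule, run as a batch script in Fiji, QuPath or CellProfiler.

- Settle the marker first. Even SPF embryos can make endogenous p19 in clone-like patches, which neither thresholds nor clean controls can exclude. How often in spinal cord is uncertain, so check spare sections with a validated antiserum or in situ probe specific to your vector's envelope subgroup. Mask on envelope or a tag for the new constructs.
- Keep staining and imaging settings constant, and subtract background.
- Start with a threshold at the uninjected median plus three to five robust standard deviations, using at least three uninjected embryos per batch. Avoid per-image Otsu, which finds "infection" even in negative sections.
- Segment Islet1 nuclei with StarDist or Cellpose, and save overlays for blinded checking.
- Rerun your three experiments, confirm that the effect survives the new mask and moving the threshold 20% either way, then freeze the settings.

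Before autumn, have someone else reproduce one batch from your written instructions alone, and keep that batch as the student's training set.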